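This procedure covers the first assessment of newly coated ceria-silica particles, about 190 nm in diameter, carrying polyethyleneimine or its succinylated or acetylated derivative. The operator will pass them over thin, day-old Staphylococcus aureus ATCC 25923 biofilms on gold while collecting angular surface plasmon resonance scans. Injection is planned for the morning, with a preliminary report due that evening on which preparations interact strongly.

An evening report based on angle could wrongly dismiss every preparation, because all three coatings lower the angle for about eight hours.

1. Collect full scans during growth and inject at the plateau, so that the baseline is stable. Use 100 μg/mL particles, 37°C and 50 μL/min.
2. Fit both the dip angle θ and its minimum reflectivity R. Never rescale dips to equal depth, because depth carries the early difference.
3. Calculate ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀), with t₀ at injection. Subtract the changes in a particle-free channel to remove the effect of growth.
4. Base the evening report on ΔR. It rises with cationic particles while their angle is still dropping, and stays flat with the others.
5. Do not report flat channels as free of particles, since only the bottom 300–400 nm is sensed. Penetration rankings first require calibration against imaging, because restructuring could also raise R.
6. Record a sustained rise as strong interaction, and leave the run going for 24–48 hours, since a late angle increase supports accumulation at the base.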